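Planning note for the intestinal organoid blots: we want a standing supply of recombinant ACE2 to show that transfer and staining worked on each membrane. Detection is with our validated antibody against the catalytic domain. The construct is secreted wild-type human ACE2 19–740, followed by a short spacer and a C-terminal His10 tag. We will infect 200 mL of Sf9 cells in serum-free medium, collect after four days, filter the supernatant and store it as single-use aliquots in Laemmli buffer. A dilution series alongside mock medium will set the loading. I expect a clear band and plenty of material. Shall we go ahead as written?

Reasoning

This protein only has to give a recognisable band on a membrane, so I should judge each risk against that modest job. Residues 19 to 740 cover the ectodomain and omit the membrane anchor, and soluble ACE2 of this kind is secreted well by insect cells. Since the construct is described as secreted, I take it that a signal peptide is in place.

Proteolysis is my first thought. By four days, infected Sf9 cultures are starting to lyse and release proteases, with no serum to buffer them. The region near the C terminus of the ectodomain is susceptible to cleavage, so the His tag could be lost. That would matter for nickel purification or detection through the tag, but neither is planned. The antibody recognises the catalytic domain, which would survive such trimming, and at worst I would expect a slightly smaller band or a close doublet.

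Next I wonder about abundance without concentration. Even one milligram per litre is one nanogram per microlitre, so an ordinary lane would hold enough for a good antibody, and 200 mL would supply thousands of lanes. The dilution series will establish the actual loading, while mock medium will reveal background from the culture.

Insect glycans are smaller than mammalian ones, and the construct lacks the transmembrane segment and tail, so it should run somewhat below full length organoid ACE2. That does not impair a control for transfer and staining. Enzyme activity is irrelevant after denaturation, and frozen single use aliquots in Laemmli buffer should keep well.

None of these concerns threatens the intended use. I think a clear band and ample material are very likely, and I would go ahead as written.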